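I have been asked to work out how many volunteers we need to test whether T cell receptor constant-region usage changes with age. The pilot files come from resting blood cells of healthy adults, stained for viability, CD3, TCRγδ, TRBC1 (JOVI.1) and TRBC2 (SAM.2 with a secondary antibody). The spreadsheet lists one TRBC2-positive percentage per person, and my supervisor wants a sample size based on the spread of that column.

I should validate the dual stain before calculating any variance. SAM.2 can leave dim TRBC2+ cells among the negatives, missing a few in one person and a third or more in another. My calculation would treat that as biology. Dividing by the sum of single positives won't rescue it, because the missed cells still drop out of the numerator.

Laboratories get mixed results with these clones, so I need to see our own plots. I'll gate live, single CD3+TCRγδ− lymphocytes and display TRBC1 against TRBC2. I want two distinct clusters, very few double negatives, and a TRBC2+ percentage within a few points of the TRBC1-negative percentage.

If that fails, my first choice is to restain with a reagent that passes, perhaps JX1.1. If no cells remain, these healthy, resting samples allow a fallback wherever TRBC1 gives two clean peaks. I'll cut at the valley and calculate 100 × TRBC1-negative αβ cells / all αβ cells, labeling it inferred. Patient samples would need the dual stain.

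Only then will I take the standard deviation.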